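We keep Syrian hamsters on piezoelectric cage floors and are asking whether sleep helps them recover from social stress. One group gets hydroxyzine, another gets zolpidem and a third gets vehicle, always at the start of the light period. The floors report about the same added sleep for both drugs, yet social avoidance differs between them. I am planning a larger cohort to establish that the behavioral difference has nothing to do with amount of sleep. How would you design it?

Spend the next animals on EEG/EMG. The floors infer sleep from immobility and even breathing, so an awake hamster sedated by hydroxyzine may score as sleeping. Zolpidem may be misread by a different amount, and a larger cohort would preserve both errors.

Record both signals together under vehicle and each drug, at your usual doses and hour, in balanced order with washouts. Score wake, NREM and REM hourly, keeping light and dark summaries apart. For each treatment and phase, take piezo minus EEG sleep as the bias. Subtract the vehicle's bias from the drug's, and remove that remainder from the apparent gain. The supporting evidence is narrow and comes from mice, so these recordings are your only sound guide to the error in hamsters.

Next, compare the drugs head to head on EEG total and NREM sleep. Unless the confidence intervals rule out gaps that are sizable beside the gain, retune the doses by EEG. Only a confirmed match lets you argue that amount of sleep alone cannot explain the behavior, and depth could still differ.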